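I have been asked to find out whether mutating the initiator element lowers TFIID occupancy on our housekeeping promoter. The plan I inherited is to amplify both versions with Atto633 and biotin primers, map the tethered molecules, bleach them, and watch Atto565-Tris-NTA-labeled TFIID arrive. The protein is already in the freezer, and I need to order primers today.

That dye pair worries me. Atto633 reportedly attracts this protein label, and false events would land exactly on my promoters, escaping off-target subtraction. Bleaching would leave remnants that might still stick.

I'll order the labeled primer with a unique NdeI site about six bases from its 5′ end. After mapping, I'll cut the dye off, wash, correct drift, and drop any surviving spots. Only then will I add TFIID and score the saved coordinates.

The evidence is merely qualitative, so I'll also test cut against uncut mutant with labeled TFIID and free label.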